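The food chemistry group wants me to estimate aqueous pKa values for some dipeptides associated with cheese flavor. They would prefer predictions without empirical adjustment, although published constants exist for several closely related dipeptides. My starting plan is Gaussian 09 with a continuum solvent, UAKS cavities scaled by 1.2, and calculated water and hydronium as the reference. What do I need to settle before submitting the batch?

I mainly need to settle the solvent model. For free amino acids in water, this cavity and reference leave unfitted IEF-PCM values about two units high on average. D-PCM corrects most of that, though only with explicit compensation for escaped charge. That result is established for free amino acids, and I have peptides, so I'll let the related dipeptides decide between the models.

1. I'll agree on a tolerable error with the group. Even free amino acids retain errors of about two units, and more on side chains.

2. I'll pick several close analogues with published constants, locate the lowest conformer of each charge state, and optimize with IEF-PCM and `6-31+G*`. Water and hydronium get optimized likewise.

3. I'll run M06-2X/6-311++G** single points using `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, reading in `ICOMP=4` for the compensation, plus `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. I'm passing over ωB97X-D, which turns D-PCM's advantage for amino acids into a deficit, and `6-311++G(2df,2pd)`, which usually enlarges their errors.

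4. I'll repeat the energies with IEF-PCM, which uses its built-in charge correction, holding geometries, functional, basis and cavity fixed. Each model needs its own freshly computed water and hydronium.

5. For both sets, I'll take ΔG for acid plus water going to base plus hydronium, evaluate pKa = ΔG/(RT ln 10) − 1.74, and compare mean signed and RMS errors against the published values.

This will tell me which model to use, without telling me why it wins. A D-PCM victory wouldn't demonstrate that escaped charge was the source of the error.

If compensated D-PCM is better and meets our tolerance, I'll use it for the cheese peptides. If IEF-PCM meets the tolerance and D-PCM is no better, I'll stay with IEF-PCM. If both are poor, I'll tell the group we need a fitted offset, fit it and reassess. The analogue jobs go into the queue first.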